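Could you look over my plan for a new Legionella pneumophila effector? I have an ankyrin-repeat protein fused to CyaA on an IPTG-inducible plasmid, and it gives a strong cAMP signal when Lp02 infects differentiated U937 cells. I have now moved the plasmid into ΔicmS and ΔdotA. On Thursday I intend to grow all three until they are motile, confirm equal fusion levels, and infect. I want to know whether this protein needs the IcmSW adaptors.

Motile, post-exponential cultures are standard for infections, but here they can create false dependence. As ΔicmS cells enter stationary phase, ClpAP degrades the coupling protein DotL, so even adaptor-independent effectors are exported poorly. Wild-type cells keep their DotL, so matching phase and expression won't help.

Harvest earlier instead. Dot/Icm already works during exponential growth, and IPTG supplies your fusion.

Before Thursday, sample wild type and ΔicmS hourly and blot equal cell amounts to see when the mutant's DotL declines. For the assay, induce in early exponential phase for about 2.5 hours, which is a working duration you can adjust. **Collect every strain in late exponential phase, before that decline.** Wash, spin equal numbers onto U937 cells, and measure cAMP after one hour.

Include RalF and SdeA fusions. For each construct, subtract the ΔdotA background from both readings, then divide mutant by wild type. RalF should be near one and SdeA far lower. If so, a low ratio for your protein supports dependence. If RalF drops despite equal expression, harvest sooner.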